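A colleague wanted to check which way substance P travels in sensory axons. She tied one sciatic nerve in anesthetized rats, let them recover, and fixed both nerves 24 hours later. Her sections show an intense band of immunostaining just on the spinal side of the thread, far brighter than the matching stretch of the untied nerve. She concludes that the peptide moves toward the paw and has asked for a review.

Staining beside a tie reveals transport only if enough peptide arrives to exceed what was already there. That can fail in the Aplysia esophageal nerve at about 15°C, where the useful sign is fading of disconnected axons after three days.

Her nerves, however, came from rats. At mammalian body temperature, fast transport covers a few hundred millimeters daily, and sciatic peptide buildup within a day is well established. Her untied nerve also confirms a true increase. Her timing and conclusion are sound, and she can quantify the band as planned.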